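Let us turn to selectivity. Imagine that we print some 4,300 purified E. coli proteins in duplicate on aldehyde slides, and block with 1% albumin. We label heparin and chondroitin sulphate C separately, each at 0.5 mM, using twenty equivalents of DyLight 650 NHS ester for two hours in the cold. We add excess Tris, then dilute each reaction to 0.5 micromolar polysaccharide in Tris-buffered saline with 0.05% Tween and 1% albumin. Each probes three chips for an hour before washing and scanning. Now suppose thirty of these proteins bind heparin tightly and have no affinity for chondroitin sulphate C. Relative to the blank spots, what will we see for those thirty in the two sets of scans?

I first wonder whether these sugars will take the label. NHS chemistry relies on the plentiful amines of proteins, whereas heparin's nitrogens are mostly sulphated or acetylated. Still, ordinary heparin has occasional free glucosamine amines and residual linkage peptide, and the dye is at 10 mM. I'd expect sparse labelling, but even a few percent of chains should be detectable on a spot loaded with tightly bound heparin. Chondroitin sulphate depends more on residual peptide and may label worse, but these thirty wouldn't bind it anyway.

Next I consider the unremoved dye, about 10 micromolar and quenched by Tris. Being sulphonated, it might cling to basic heparin-binding patches and light up both sets. That would require binding that survives washing, however, and a small dye makes few contacts, with salt, Tween and roughly 150 micromolar albumin working against it. I'd expect occasional sticky spots, not thirty.

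So I expect the thirty to stand above the blanks on the heparin chips, perhaps modestly, and to sit near blank on the chondroitin sulphate C chips. Before treating darkness as proof of selectivity in unknown proteins, I'd confirm that the chondroitin carries label and run a quenched-dye-only chip.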